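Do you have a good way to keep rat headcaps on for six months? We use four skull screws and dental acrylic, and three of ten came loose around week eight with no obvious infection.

My best bet is that the bone around the screws is slowly resorbing. Acrylic doesn't bond to skull, so the screws take every knock. I'd add a base layer of adhesive cement, such as C&B Metabond or Super-Bond, and go to six screws.

Look at the undersides of the failed caps, and the skulls if you have them, to separate the causes, likeliest first:

1. Screws still in the cap, with widened holes in the skull, suggest resorption from drilling heat or movement. Use a fresh bit in short bursts with saline cooling, and drill undersized holes so the threads bite. Advance about 1 mm, and relocate any screw that spins.
2. Soft tissue under the cement suggests the seal failed. Remove all periosteum, stop the bleeding, then etch, rinse and dry the bone. Cover the exposed skull and screw bases with adhesive before adding acrylic in thin layers.
3. Cracked acrylic or attached bone fragments point to impact or cable strain. Keep the cap low and rounded, remove hoppers that catch it, and support it while plugging in.
4. Soft, pitted or discoloured bone suggests infection, which can hide beneath a clean margin. Culture the next failure, and review screw sterilisation and wound care with your vet if it is positive.

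For the next surgeries, spread the screws across the frontal, parietal and interparietal bones, avoiding sutures, so that they surround the connector. Use rats past their fastest growth if you can, and allow 10 to 14 days before tethering. Chill the Metabond mixing dish for extra working time.

Check weekly for gaps or new movement artefacts. A rocking cap needs the vet that day, as extra acrylic rarely saves it and can trap infection. If you still lose caps, switch to a screwed titanium baseplate shaped to the skull, which spreads the load. Until you know the new failure rate, allow two or three extra animals per ten.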